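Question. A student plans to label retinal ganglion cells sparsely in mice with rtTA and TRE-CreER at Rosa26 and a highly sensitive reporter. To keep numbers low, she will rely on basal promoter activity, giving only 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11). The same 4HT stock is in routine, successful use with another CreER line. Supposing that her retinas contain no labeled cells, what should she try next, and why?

Model answer. Degraded 4HT is the natural suspect, but the stock works in other mice.

Her design depends on a promoter remaining usable although it is never deliberately turned on. Promoters left in that state as an embryo develops can shut down more completely, probably by epigenetic silencing. Neither their leak nor their later induction can be taken for granted.

Her Tet promoter therefore probably supplies almost no CreER by E11. Escalating 4HT would waste litters, as would adding doxycycline just two or three days before injection. After both failures, she might wrongly discard a sound line.

She should add doxycycline, and begin it very early. With this driver, a start at E2–E4 gives relatively sparse, dose-dependent labeling, whereas one after about E5 gives little or none. She must therefore schedule from the plug date, before pregnancy is visible. A reasonable first attempt is 1 mg/mL in the water from E3 to E12, keeping 4HT at E11 and including doxycycline-only controls. She can then keep cell numbers low by adjusting the 4HT dose.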